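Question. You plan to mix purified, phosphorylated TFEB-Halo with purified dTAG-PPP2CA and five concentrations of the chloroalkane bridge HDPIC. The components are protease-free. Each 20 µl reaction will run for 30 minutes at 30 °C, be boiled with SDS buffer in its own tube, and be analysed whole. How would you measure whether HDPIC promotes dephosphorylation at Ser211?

Model answer. The compound attaches to the very protein being measured, so it could affect quantity as well as phosphorylation. In cells, HDPIC depletes TFEB-Halo without detectably dephosphorylating it, and a weaker phospho-band then gives a false impression of catalysis.

Depletion, however, needs a route by which protein can leave the sample. These tubes contain nothing to degrade it, and no pellet or supernatant is discarded. The TFEB that goes in reaches the gel.

An ordinary phospho-specific blot will therefore serve. Dispense the proteins from one master mix, include the usual vehicle and no-enzyme reactions, and probe for phospho-Ser211. Read an enzyme-dependent fall below the vehicle signal as dephosphorylation promoted by HDPIC.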